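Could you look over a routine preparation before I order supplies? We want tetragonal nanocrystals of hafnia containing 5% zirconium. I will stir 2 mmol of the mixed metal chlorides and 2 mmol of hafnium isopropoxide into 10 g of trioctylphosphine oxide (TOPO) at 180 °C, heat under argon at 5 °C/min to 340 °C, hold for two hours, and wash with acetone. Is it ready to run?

Your recipe names one reaction temperature, but exposes the complete mixture to a long series of lower ones first. Where crystals can form along the way, the earliest ones may fix the structure of the batch, whatever the final hold would have favoured.

Pure hafnia made on your schedule comes out as monoclinic rods, probably because it nucleates between 200 and 340 °C, where growth favours one axis. Your material is mostly hafnia, so I suspect it will do likewise, although zirconium could shift the balance. You might then decide that you need more zirconium when you only need a different order of operations.

For undoped HfO2, dropping the premixed solids into TOPO already at 340–390 °C gives tetragonal dots, slightly smaller at the hotter end. I would try that with your composition. Mix and seal the dry precursors in a glovebox, and bring the degassed TOPO to 340 °C by itself. Add the powder in one portion, stirring hard against an argon counterflow. Use a shield and vent into the hood, because flammable, corrosive vapours can come off quickly. Run your original schedule alongside, and examine both by X-ray diffraction and low-dose TEM. If the behaviour carries over, only the hot addition should give rounded tetragonal particles.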